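Standard laboratory organisms bring more to an experiment, and sometimes less, than their users bargain for. Their own quirks then turn up in the results under another name.

The mice commonly used to test dengue drugs cannot respond to interferon, a natural antiviral signal. A compound that protects ordinary cells may do nothing for these animals, possibly because it works through that signal. A limitation of the mouse is then recorded against the drug.

Hamster cells pose the opposite problem. They serve as blanks for particles aimed at the human receptor EGFR, yet can admit a few by a specific route, probably their own EGFR. Real targeting is then counted as noise. Each stock has been trusted on a point that was never tested.

Chemists use living standards too.

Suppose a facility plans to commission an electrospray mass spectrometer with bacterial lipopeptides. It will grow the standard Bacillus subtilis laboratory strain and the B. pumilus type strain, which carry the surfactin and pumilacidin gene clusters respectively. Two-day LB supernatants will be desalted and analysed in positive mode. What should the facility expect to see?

Again, familiar stocks are presumed capable of something unmeasured. The bacteria occupy the position of the mice, and the spectrometer, like the drug, stands to be blamed. Both lipopeptides will probably be missing. That prediction rests on knowledge of these particular strains: the B. subtilis strain has a defective activating enzyme, Sfp, while the B. pumilus strain shows no pumilacidin by MALDI-TOF for unknown reasons, although traces remain possible.

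A gene cluster in a Bacillus reference strain makes its product only a candidate. The facility should run a chemically verified producer of each compound alongside, and assign peaks from medium blanks and each strain's fragmentation spectra. It should also sample the right material. Supernatants commonly show bacillibactin, at m/z 883.4, but pumilacidins cling to cells, so these should be extracted with 50% acetonitrile containing 0.1% trifluoroacetic acid before anything is declared undetected.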